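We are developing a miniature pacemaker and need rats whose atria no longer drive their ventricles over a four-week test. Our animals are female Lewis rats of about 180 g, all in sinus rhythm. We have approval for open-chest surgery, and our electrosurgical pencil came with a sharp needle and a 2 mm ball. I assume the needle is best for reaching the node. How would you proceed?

I would use neither attachment. A live needle adheres inside the heart and rips it as you withdraw, often fatally. The ball is wide enough to contact the aorta, which would probably kill most of your rats. A narrow, blunt electrode can reach the node from outside.

1. Round and polish a wire 0.8 mm across and about 3 cm long, and fix it to the pencil with insulating tape.
2. In the anesthetized, ventilated rat, with analgesia, open between the right third and fourth ribs. Hold back the auricle with a pointed cotton swab.
3. Set the tip lightly between the fat pad and aorta, without piercing muscle or touching the vessel.
4. Apply 20 W in coagulation mode for 5 seconds. Look for P waves independent of a slow, regular escape rhythm. If conduction persists after one minute, repeat once.
5. Monitor closely for two hours, and record five-minute ECGs at one, two and four weeks.

Some labs succeed with needles, and outcomes may depend on sex and age. Verify survival and durable block in a small group before committing devices.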